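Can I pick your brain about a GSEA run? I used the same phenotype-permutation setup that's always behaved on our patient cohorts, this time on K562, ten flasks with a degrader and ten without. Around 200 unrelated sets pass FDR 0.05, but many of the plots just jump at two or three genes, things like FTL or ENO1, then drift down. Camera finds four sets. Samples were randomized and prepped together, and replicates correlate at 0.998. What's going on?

Most of those 200 are probably artifacts, and I'd trust camera's four. With replicates this tight, much of the noise is counting noise, so the same fold change earns a higher signal-to-noise score in an abundant gene. A few abundant responders can get scores far beyond the rest, and weighted GSEA lets them carry any set they belong to. That's your jump and drift. Shuffling labels mixes treated and control flasks, which removes those extreme scores, so the real result looks exceptional against the null, even with ten flasks per group. In patients, biological variation usually keeps the scores moderate at any count.

Also check the input scale and ranking metric. FTL and ENO1 are very abundant, so they could dominate a difference of means on unlogged counts, or a signal-to-noise score with no variance floor (desktop GSEA applies one, but other implementations may not). If you used a difference of means, switch to normalized log values.

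The quickest test is to plot score against mean count, looking for a spread that keeps widening beyond a few tens of reads. Dispersions in edgeR around 0.01 or lower would fit. Then rerun with the enrichment statistic set to classic, which ignores score magnitude. The sets with sudden jumps should disappear. To confirm, scramble the gene names and repeat your original run. If many sets still pass, that setup isn't measuring pathway specificity.

For the analysis you report, filter low counts, apply TMM and voom, and use camera, checking with use.ranks=TRUE. If you want enrichment plots, run preranked GSEA on the moderated t statistic with classic scoring and sets of 15 to 500 genes. Its FDR will be optimistic because it ignores correlation between genes, so favor sets with broad leading edges.

The spike genes may well be real responses, so report them individually with fold changes. Limma's treat at about 1.2-fold will help separate substantial changes from tiny, precisely measured ones. Four pathways is a perfectly plausible result for a selective degrader.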